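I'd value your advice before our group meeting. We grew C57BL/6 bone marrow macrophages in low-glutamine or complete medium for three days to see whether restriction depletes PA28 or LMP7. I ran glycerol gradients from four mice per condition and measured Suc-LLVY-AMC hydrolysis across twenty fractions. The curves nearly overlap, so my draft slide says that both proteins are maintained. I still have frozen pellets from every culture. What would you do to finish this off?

Hold that slide until you have blotted all eight cultures for PA28 and LMP7. Overlapping curves are compatible with losing either one. Although PA28 strongly activates purified 20S cores, the macrophage peak can survive its removal almost unchanged, perhaps because 19S-capped particles supply most of the signal. That explanation is untested. LMP7 is replaced by standard β5, and accounts of the effect on hydrolysis point in every direction, for reasons still unresolved.

First, obtain wild-type, PA28-knockout and LMP7-knockout macrophages, and process replicates exactly like your samples. Published findings are mixed, and support for the PA28 result is narrow, so you need to see what happens in your hands.

Next, break the cells by freeze-thawing in low-salt buffer containing 10% glycerol, 2 mM ATP and about 1 mM MgCl2. Blot equal amounts of unfractionated lysate for PA28β and LMP7. These bands will answer your main question.

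For the matching activity data, layer equal protein on 20–40% glycerol gradients with ATP and magnesium, and centrifuge for 20 hours at 280,000 g. Give each fraction about 100 μM substrate for 30 minutes at 37°C. Define the peak from the controls, expecting it around 31–33% glycerol, and express each summed peak relative to its control. Let the gaps between genotypes and the spread among replicates determine what counts as a change.

Weak PA28β with a roughly normal peak indicates PA28 depletion, whereas a clear drop in both suggests that something else has also gone wrong. Read LMP7 status from its band alone. Because inhibition or a shortage of cores can also reduce cleavage, follow up changes with core α-subunit blots, and check assembly on native gels probed for α4, Rpt6 and PA28β.

Finally, word the slide cautiously. PA28β may not reveal selective PA28α loss or failed docking, and three days of partial depletion need not mimic a knockout.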